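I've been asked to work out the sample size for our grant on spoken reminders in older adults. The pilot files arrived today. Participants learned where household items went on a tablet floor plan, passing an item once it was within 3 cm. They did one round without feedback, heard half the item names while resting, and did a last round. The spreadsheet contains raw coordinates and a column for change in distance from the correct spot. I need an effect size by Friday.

These numbers come from people who were told that near enough was correct. Someone who learned the keys 2 cm too far left probably kept that position, and hearing "keys" presumably revived it. Sideways movement from there barely alters distance from the correct spot. The ready-made column could therefore understate stabilization and lead me to recruit more people than we need.

I'll return to the coordinates and calculate drift, the distance from each pre-rest placement to its post-rest placement. I'll exclude baseline errors more than two standard deviations above each person's mean and match named and unnamed items on baseline error. Before splitting by condition, I need to see mean drift below mean final error in most people. Failing that, I'll plan around error.

If it holds, each person contributes unnamed minus named drift. The mean of those differences divided by their standard deviation goes into a paired power calculation.

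I'll tabulate the sample size for accuracy as well, since stable doesn't mean correct. Drift's extra sensitivity is unproven and pilots are noisy, so I'll budget conservatively.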